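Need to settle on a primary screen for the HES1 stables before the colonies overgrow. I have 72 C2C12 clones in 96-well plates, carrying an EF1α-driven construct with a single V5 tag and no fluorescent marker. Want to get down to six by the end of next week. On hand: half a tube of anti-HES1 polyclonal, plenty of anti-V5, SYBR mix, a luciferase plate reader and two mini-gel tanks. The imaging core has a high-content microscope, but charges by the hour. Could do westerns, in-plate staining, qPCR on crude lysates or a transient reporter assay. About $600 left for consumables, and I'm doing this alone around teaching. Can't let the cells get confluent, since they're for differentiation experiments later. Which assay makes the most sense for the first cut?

Use in-plate anti-V5 immunofluorescence. It handles all 72 at once, needs few cells and reveals mixed clones, which a western would hide.

Split each clone now into a maintenance plate and an imaging plate, adding parental wells and, if possible, a transiently transfected positive control. After a day or two, fix in 4% formaldehyde for 15 minutes, permeabilize in 0.2% Triton for 10, and block in 3% BSA. Start with anti-V5 at 1:500, followed by a fluorescent secondary and DAPI. Four fields per well at 10x should take about an hour or less, leaving most of your budget intact.

Rank by the fraction of positive nuclei. Take about twelve uniform clones across a range of levels, including faint ones, into V5 westerns. From those with full-length protein, choose six by target repression, using qPCR for endogenous Hes1 with primers in a UTR absent from your construct. Save the polyclonal for those, but don't require more total HES1 than parental. HES1 represses its own gene, so a working clone may show no increase. HES1 is also short-lived, so if staining is faint, treat a spare plate with 10 µM MG132 for three hours.

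If you can't get microscope time, crude-lysate qPCR with a primer in the tag is the best fallback. The reporter assay is better kept for confirming repression in the finalists.

Keep the maintenance plate below about 60% confluence and freeze the twelve early. HES1 inhibits myogenesis, so carry empty-vector clones forward too, to distinguish its effect from clonal variation in differentiation.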